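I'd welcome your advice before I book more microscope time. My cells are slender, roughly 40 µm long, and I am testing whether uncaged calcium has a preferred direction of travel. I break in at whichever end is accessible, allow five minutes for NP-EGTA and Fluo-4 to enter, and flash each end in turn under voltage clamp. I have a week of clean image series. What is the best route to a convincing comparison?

Filling cells through a pipette controls concentrations, but it can cut the apparent speed to around a third and manufacture a preferred direction. Native buffers wash out while fresh cage flows in, probably absorbing calcium near the electrode. Repeat the experiment in unpatched cells loaded with esters.

Dilute 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM freshly to 20 µM each in DMEM containing 250 µM sulfinpyrazone. After 40 minutes at 37°C and three L-15 rinses, image promptly at room temperature. Isolated adult cells may need milder loading.

Give one end a flash about 5 µm wide and 5 ms long, lengthening it only until the far end responds. Compute (F − F₀)/F₀ using each pixel's preflash mean as F₀, then regress distance on half-rise time. Compare directions at matched amplitudes within each batch.

Support for the sink explanation is thin, and a real bias remains possible, so let the intact cells decide. If you later need currents, combine esters with perforated patch.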